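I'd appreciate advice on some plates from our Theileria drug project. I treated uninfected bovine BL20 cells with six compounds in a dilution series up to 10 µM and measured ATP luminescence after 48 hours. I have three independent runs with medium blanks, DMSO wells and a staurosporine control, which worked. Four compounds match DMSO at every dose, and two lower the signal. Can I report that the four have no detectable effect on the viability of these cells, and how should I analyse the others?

Yes, the standard viability analysis will do. A flat signal misleads when it comes from Theileria-infected cells and is taken to mean that the parasite is unharmed, since the host can go on growing while its parasite load falls substantially. Your BL20 cells are uninfected, and your question concerns the very cells that supply the ATP.

Subtract the mean medium blank from every well. Calculate percent viability as 100 × (corrected treated signal / mean corrected DMSO signal), using controls from the same plate. Average the technical replicates within each run, then plot the mean and spread of the three runs against log concentration.

For the two compounds that lower the signal, fit a four-parameter logistic curve and give the concentration that halves viability, provided your doses span it. Otherwise, state that it exceeds 10 µM and give the reduction at the top dose.

For the other four, write "no detectable effect on BL20 viability at up to 10 µM over 48 hours." The plates you already have support that conclusion.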